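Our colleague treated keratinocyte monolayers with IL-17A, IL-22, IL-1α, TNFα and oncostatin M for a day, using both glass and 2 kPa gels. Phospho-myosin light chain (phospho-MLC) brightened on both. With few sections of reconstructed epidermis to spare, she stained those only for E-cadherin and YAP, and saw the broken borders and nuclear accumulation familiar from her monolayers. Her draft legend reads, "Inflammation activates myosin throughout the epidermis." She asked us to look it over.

The legend probably has the direction wrong. At 24 hours, this cocktail is expected to reduce phospho-MLC in stratified epidermis. The gels offer no reassurance, since monolayers show the increase from 0.5 to 50 kPa. A soft substrate still leaves cells attached to matrix, while suprabasal cells depend on their neighbors. That difference is a plausible, unproven reason for the reversal. The two tissue stains cannot rescue the claim either, because damaged junctions and nuclear YAP appear in both models while myosin phosphorylation moves in opposite directions.

She should spend the remaining sections on phospho-Ser19 and phospho-Thr18/Ser19 MLC. In controls, the first should be strongest in basal cytoplasm and the second should outline spinous and granular cells. She should then divide background-subtracted mean intensity in treated epidermis by that in control epidermis, and inspect each layer for fading and interrupted outlines.

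The expected drop rests chiefly on one immortalized line, so her own independent cultures should decide the wording. The revised legend should describe phosphorylation, since staining does not measure force.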